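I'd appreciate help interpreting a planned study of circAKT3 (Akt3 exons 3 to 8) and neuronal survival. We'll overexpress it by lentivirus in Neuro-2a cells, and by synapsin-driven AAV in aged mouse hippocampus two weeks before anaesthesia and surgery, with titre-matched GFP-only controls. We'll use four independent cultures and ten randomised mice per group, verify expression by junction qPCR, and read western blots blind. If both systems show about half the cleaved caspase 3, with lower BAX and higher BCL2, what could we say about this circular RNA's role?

Since AKT3 itself promotes survival, I'd first ask whether your vector simply supplies more kinase, which a GFP control wouldn't cancel. Exons 3 to 8 lack a complete kinase domain, however, so neither the circle nor its unspliced precursor can supply active AKT3. The cassette also leaves the endogenous locus's splicing choice essentially untouched. A rise in endogenous AKT3 large enough to halve caspase cleavage is therefore an unlikely artefact, and if the circle caused one, that would be part of its mechanism. An AKT3 blot and qPCR outside those exons would check this cheaply.

The other thing your controls lack is the cassette's linear RNA, including any concatemers, which can also score in junction qPCR. These by-products could occur in both systems, so agreement doesn't exclude them. To explain your result, though, they would need substantial protective activity of their own, and there is no particular reason to expect that. An RNase R-resistant product of the expected size would confirm circle production, while a circularisation-defective construct would make the attribution firmer.

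If you see the proposed results, you could reasonably say that circAKT3 overexpression reduces apoptotic signalling in Neuro-2a cells and in the aged hippocampus after anaesthesia and surgery, supporting a neuroprotective role. Showing that more neurons survive would take cell counts, and showing that the endogenous circle normally protects them would take junction-specific knockdown.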